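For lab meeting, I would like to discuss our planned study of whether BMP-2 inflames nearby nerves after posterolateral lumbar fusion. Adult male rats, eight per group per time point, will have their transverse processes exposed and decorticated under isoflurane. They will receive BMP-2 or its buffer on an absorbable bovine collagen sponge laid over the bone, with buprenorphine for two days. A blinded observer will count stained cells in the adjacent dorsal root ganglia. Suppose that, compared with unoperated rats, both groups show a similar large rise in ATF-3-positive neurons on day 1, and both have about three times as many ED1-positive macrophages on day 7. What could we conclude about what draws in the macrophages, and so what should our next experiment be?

My first thought is that surgery injures neurons, which then attract macrophages. ATF-3 marks neuronal stress or injury, it rises first, and exposing the transverse processes can damage dorsal rami whose cell bodies lie in these ganglia.

But what else do both groups have that unoperated rats lack? Isoflurane and brief buprenorphine seem poor explanations for a large injury response, and a little buffer should clear quickly. I cannot dismiss the sponge so easily. It is foreign collagen, probably still present on day 7, and macrophages help resorb it. Surgery could cause the early ATF-3 while the sponge separately causes the later macrophage rise, giving exactly these counts. Being the standard carrier does not make it inert, and no operated group lacks it.

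Could I at least clear BMP-2? I can say that added BMP-2 is unnecessary for the rise, but a strong background response could mask its contribution, particularly with eight rats per group. Blinding protects against counting bias without solving that. ED1 also increases in activated resident macrophages, so more positive cells need not all be new arrivals.

I would therefore conclude only that something shared by the operated groups raises the count. Blocking a neuronal chemokine or changing the BMP-2 dose would be premature while the implant and the operation remain inseparable.

My next experiment would compare identical exposure and decortication with and without the buffer-soaked sponge, alongside unoperated rats given the same anaesthetic and analgesic, again counting on days 1 and 7. If the rise persists without the sponge, surgery is sufficient. If macrophages fall while ATF-3 stays high, the implant contributes. I would size the groups from the first study's variance to detect a partial reduction.

I expect surgery to explain the ATF-3 rise, but I am only moderately confident that it explains most of the macrophages.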